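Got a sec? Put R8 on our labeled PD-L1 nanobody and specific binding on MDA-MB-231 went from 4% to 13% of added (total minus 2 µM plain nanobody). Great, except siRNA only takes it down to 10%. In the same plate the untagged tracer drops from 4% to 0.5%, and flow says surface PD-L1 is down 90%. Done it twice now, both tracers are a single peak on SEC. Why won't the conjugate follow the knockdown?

Most likely, much of that 13% is R8-driven uptake that your subtraction counts as specific. Excess plain nanobody can reduce a peptide conjugate's binding even without the receptor, perhaps by competing for the nanobody's own nonspecific contacts. This varies with the peptide and isn't established for R8, so check it. The blocker's tag or buffer could also suppress uptake. Alternatively, the remaining PD-L1 still captures conjugate, which R8 then anchors or internalizes. That trapping can make signal insensitive to receptor number, especially at 37 °C. SEC wouldn't reveal these effects.

Run control and knockdown cells with no competitor, 2 µM plain nanobody, and 2 µM irrelevant nanobody with matching tag and buffer. Do this at 4 °C and 37 °C, with and without about 50 µg/mL heparin. Compare raw counts per cell, since transfection itself can increase cationic uptake.

If the irrelevant nanobody competes, your blank is misleading. If only the PD-L1 nanobody competes, and cold or heparin restores the knockdown response, R8 may be amplifying either residual binding or that nanobody's nonspecific contacts. An acid wash will help separate surface from internalized tracer.

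PD-L1 knockout cells are the decider, because any blockable signal there is off target. Run them with and without blocker, and subtract their drop from the drop on parental cells to estimate specific binding. If you need a readout of expression, shorten the arginine tail or keep the untagged tracer, which already follows the knockdown well.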